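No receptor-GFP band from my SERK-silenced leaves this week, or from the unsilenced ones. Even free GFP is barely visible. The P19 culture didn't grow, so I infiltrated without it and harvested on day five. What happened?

Most likely the plants silenced your transgenes because P19 was missing. In Nicotiana benthamiana, expression without a suppressor usually peaks around two to three days after infiltration and then falls, so by day five a poorly accumulating receptor can be undetectable. Weak free GFP and the failure in unsilenced leaves both point to a general expression problem, so this experiment says nothing yet about whether SERKs affect your receptor.

Restreak P19 from the glycerol stock, checking the antibiotics against both its plasmid and strain, or borrow a working culture. Repeat with the receptor strain at a final OD600 of about 0.4 to 0.5 and P19 at 0.2 to 0.3, and harvest at two to three days, or about 40 hours if the receptor triggers cell death. If P19 still won't grow, go without it and harvest at about 48 hours. Because P19 can interfere with the silencing you want, confirm SERK knockdown by RT-qPCR in the infiltrated tissue.

The next possibility is poor Agrobacterium delivery, particularly if whatever stopped P19 growing also affected the other cultures. Use fresh cultures and medium, and rest the cells for two to three hours in 10 mM MES at pH 5.6, 10 mM magnesium chloride and 150 to 200 micromolar acetosyringone. Choose young, fully expanded leaves, since old or strongly virus-affected ones express poorly. Less likely is a detection problem, which you can check today by running a previously good GFP extract beside this week's samples. If that is also faint, check transfer with Ponceau and replace the antibody or substrate.

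Before using more silenced plants, infiltrate free GFP with and without P19 into opposite halves of a few spare leaves, and look at fluorescence on days two, three and five. Signal that fades only without P19 confirms the explanation, while weak signal on both sides throughout points to the bacteria or plants. In the real repeat, check a small leaf piece for fluorescence before you grind everything.

Once expression is back, compare receptor levels in silenced and control leaves, immunoprecipitating from equal total protein if bands are faint. SERK silencing can lower Arabidopsis SOBIR1 levels, though your receptor may differ. If yours drops, weaker signalling could just reflect less receptor, so also compare wild-type and dominant-negative BAK1 (D416N or C408Y) in unsilenced leaves at matched receptor levels.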